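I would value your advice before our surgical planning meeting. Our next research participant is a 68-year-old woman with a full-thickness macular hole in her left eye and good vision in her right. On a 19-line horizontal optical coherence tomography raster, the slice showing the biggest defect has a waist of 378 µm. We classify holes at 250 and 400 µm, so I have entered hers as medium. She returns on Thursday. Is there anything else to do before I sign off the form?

Rescan her on Thursday, because the hole is more likely large. You need its waist in the meridian where it is widest. Many holes are oval, and only about a quarter are widest near horizontal. Adding raster lines would help you hit the center, but would still leave the long axis unsampled.

1. Give her right eye a fixation target and acquire about 24 radial sections, centering them on the hole by hand. Repeat any decentered set, since it can exaggerate ovality.
2. Switch to the 1:1 µm display and find the meridian with the widest hole.
3. Measure the narrowest gap in that section, keeping the calipers parallel to the pigment epithelium and away from any operculum. Classify her on this value without adjustment.
4. Divide the gap in the perpendicular section by that value. A ratio near one means the hole is round and direction mattered little.

If rescanning fails, treat 378 µm as an approximate lower bound. Adding 45 to 50 µm gives roughly 425 µm. Enter the raw reading, the raster type and "probably large," since individual differences have a standard deviation near 60 µm. The allowance is not established across devices, so check your own mean radial-minus-horizontal difference, and whether it depends on size, as paired scans accumulate.

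For precision, reread your participants' scans masked after several weeks. Plot differences against means and double the standard deviation of the differences. Expect about 25 µm for an expert, up to 60 µm for a trainee, and 60 to 80 µm between graders. Close agreement cannot rule out a bias in the scans themselves.

Keep 378 µm for any protocol requiring horizontal readings and for comparison with trials that used them. That matters at your meeting, because many guidelines rest on such readings, and radial sizing has not been shown to predict surgical outcomes better.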